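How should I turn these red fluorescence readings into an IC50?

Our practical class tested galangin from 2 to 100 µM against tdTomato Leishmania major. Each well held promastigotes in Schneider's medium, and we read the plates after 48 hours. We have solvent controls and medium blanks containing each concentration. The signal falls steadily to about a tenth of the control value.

Best answer: Subtract each concentration's blank and normalize your readings directly, using percent inhibition = 100 × (1 − corrected treated signal/corrected solvent signal). Plot that against log concentration and fit a four-parameter logistic curve. Your series runs well past half inhibition, so provided the lowest doses sit below it, you can read off the IC50 and its confidence interval.

Galangin does cause trouble when the parasites are inside macrophages. There, flavonol aglycones can produce a stubborn red background, probably from compound held by the cells, and potency has to come from counting stained amastigotes. Your wells contain promastigotes in medium. With no macrophages to retain anything, your blanks are appropriate, and the steadily falling signal fits that reading. You have no need to prepare slides for this calculation.

Have the class inspect the residuals and compare independent plates as they would for any dose response. Label the result as a 48-hour promastigote IC50. It does not establish potency against intracellular amastigotes or show that the same readout would work in infected cells.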